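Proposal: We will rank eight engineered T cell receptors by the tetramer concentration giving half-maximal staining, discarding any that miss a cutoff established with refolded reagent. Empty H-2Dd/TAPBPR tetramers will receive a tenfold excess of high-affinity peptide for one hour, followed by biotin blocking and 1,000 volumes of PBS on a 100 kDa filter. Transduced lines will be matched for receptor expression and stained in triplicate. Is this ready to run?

Review: The plan treats an excess of a tight ligand, followed by a long wash, as proof that a previous occupant has been removed. But affinity doesn't tell you how quickly a replacement happens, especially when the occupant reshapes the site. Anything still attached stays above the filter.

TAPBPR widens the groove and weakens peptide binding roughly 100-fold. Your reagent would be incompletely loaded, every receptor would look weaker than it is, and useful ones could miss the cutoff.

One hour is too short for H-2Dd. TAPBPR survives exhaustive washing at that point, and the EC50 is about 2.5-fold above that of fully loaded tetramer, although that figure rests on one peptide. Keep the tenfold excess, but incubate overnight at 4 °C. After blocking and washing, confirm by SDS-PAGE, against a no-peptide control, that the 45–50 kDa TAPBPR band has disappeared. Even then, exchanged H-2Dd can trail refolded reagent two- to threefold, so reset the cutoff using your reference receptor and the verified batch.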